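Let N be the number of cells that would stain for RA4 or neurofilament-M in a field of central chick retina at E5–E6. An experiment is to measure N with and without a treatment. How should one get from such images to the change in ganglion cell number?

At this early age, precursors of every neuronal class carry these markers. Thus N = G + P, where G is labeled ganglion cells and P is other labeled cells. Either term can change N, and shape or position cannot separate them, so report N as mixed.

Estimating ganglion cells takes a different stain. Try starting with Islet1-positive cells and subtracting those with Prox1, the horizontal cells. At E6, or with accelerated development, cholinergic amacrine cells remain, so subtract choline acetyltransferase-positive cells too. Compare that remainder between groups.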